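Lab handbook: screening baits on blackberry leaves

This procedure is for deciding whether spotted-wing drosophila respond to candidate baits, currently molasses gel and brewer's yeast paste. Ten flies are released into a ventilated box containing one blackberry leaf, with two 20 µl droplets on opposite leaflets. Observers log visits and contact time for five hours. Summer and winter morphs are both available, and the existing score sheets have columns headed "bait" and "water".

1. Replace water with plain agar as the main blank. Flies can visit agar several times as often as water, sometimes as often as bait, so beating water says little about ingredients.
2. Dissolve agar in water by heating, add nothing else, and dispense 20 µl warm without scalding the leaf. Try 1–2%, checking without flies that droplets stay raised and bait-sized, because this range is unvalidated.
3. Pair each bait directly with agar and with the other bait, since a droplet's visits depend on its neighbour.
4. Also pair agar with water. This measures the blank's own appeal, for which evidence across strains is lacking.
5. Randomise sides, supply drinking water and separate the morphs, so that position, thirst and season do not confuse the result.
6. Note drying times and keep scoring, because flies feed on residue. Analyse the pre-drying period too.
7. Report bait-to-agar ratios with confidence intervals for visits and contact time, keeping pairings separate and arenas as replicates. A bait that fails to beat agar has not shown added attraction, although it may stimulate feeding.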